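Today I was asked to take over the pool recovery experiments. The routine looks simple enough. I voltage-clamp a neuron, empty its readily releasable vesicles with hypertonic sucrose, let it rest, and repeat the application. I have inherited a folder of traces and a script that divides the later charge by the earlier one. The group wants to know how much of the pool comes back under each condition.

That division assumes my recording stays unchanged, yet sucrose can push access resistance up, perhaps twofold across 40 s. I would then lose driving force during the later response and blame the vesicles. Support for that factor is slim, so I need my own numbers. Immediately before every application, I will deliver a −5 mV step and divide its size by the transient's peak current. I will label uncorrected ratios as relative recovery, useful between conditions whose resistance shifts and current sizes match, and avoid claiming they show how much refilled.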